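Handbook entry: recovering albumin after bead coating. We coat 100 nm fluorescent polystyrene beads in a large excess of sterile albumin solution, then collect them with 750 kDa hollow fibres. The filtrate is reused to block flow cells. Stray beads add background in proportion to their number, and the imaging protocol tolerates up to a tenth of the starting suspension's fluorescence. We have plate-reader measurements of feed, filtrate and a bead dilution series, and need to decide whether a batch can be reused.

Membrane cutoffs are nominal, so a filtrate can contain a few percent of particles that seem too large to pass. That matters greatly when the particles are infectious. A virus multiplies in its host, and a twentieth of a large dose may kill about as reliably as the whole dose. In that situation a good removal percentage misleads, and the membrane must be chosen by testing the filtrate in a susceptible host.

Our particles are plastic, and their effect is proportional to their number. A twentieth of the beads gives a twentieth of the background, so the ordinary percentage calculation answers the question.

1. Subtract the reading of fresh albumin solution from every measurement. The protein and the plate contribute some signal of their own.
2. Check that the feed and filtrate readings fall within the straight part of the dilution series. Dilute and reread any that are too bright, since an overloaded detector understates concentration.
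3. Correct for any dilution made for reading, so that both values describe the actual liquids.
4. Calculate the percentage remaining as 100 × filtrate fluorescence/feed fluorescence. This is the quantity on which the imaging limit is set. There is no need to separate free dye from beads, because the limit covers total fluorescence.
5. Release the batch if the value is 10% or less. A small positive reading is acceptable, as the beads cannot increase after filtration.
6. If the value is higher, inspect the module and its seals, then refilter or use fresh albumin. Heavy passage suggests a fault worth fixing before more beads are lost.
7. Write the result and the module number on the bottle, so that gradual wear can be traced.

Keep using the 750 kDa module while batches pass. A series of tighter cutoffs or a biological assay would add nothing to this decision.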